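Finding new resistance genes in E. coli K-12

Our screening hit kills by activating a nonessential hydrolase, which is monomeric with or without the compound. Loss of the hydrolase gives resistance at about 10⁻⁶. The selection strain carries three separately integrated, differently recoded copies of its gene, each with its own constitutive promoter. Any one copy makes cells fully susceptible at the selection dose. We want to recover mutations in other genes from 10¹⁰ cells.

1. Use the standard multiple-copy selection. Extra copies can fail when a drug activates an oligomer, because defective subunits can trap good ones in inactive complexes. This hydrolase works alone, so a damaged molecule leaves the others available to kill the cell.

2. Multiply the frequencies to estimate escape through the known target. Each copy suffices for killing, so all three must fail. Independent losses give roughly (10⁻⁶)³ = 10⁻¹⁸, or effectively no colonies from 10¹⁰ cells. Recoding limits the spread of one mutation between copies by recombination.

3. Divide the full selection among several independent cultures, so that one early mutant does not account for every isolate. Plate about 10⁸ single-copy parent cells as a control, expecting around 100 colonies.

4. Restreak survivors on the compound and measure their minimal inhibitory concentrations, since transient survival is not heritable resistance.

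5. Send confirmed isolates and their ancestor for genome sequencing. Prioritize genes hit in separate cultures, and rebuild those mutations in the ancestor. They may affect uptake or efflux as well as another target.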